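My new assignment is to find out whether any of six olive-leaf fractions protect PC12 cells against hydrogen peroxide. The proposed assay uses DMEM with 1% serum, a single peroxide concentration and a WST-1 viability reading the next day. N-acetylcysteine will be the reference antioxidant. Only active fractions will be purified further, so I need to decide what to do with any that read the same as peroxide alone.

What worries me is a result from another line. In differentiated SH-SY5Y cells, carnosic acid protects against peroxide in Neurobasal/B27 yet scores negative in DMEM with 1% serum, where the same dose causes roughly half the viability loss. N-acetylcysteine protects those cells in both. That pattern isn't established for PC12, but if it carries over, I could throw away an active fraction while my reference looks perfect.

So my main addition will be a second medium. A day before dosing, I'll put half the wells into serum-free Neurobasal-A with 0.4% antioxidant-free B27 and half into the planned DMEM. Each gets its own peroxide series, ranged for PC12, with vehicle, fraction-only and cell-free controls. I'll read LDH release for membrane damage as well as WST-1.

Within each medium, I'll calculate protection as 100 × (fraction with peroxide − peroxide alone)/(vehicle − peroxide alone). Then I'll compare the media, with confidence intervals, at doses that injure the cells equally. A fraction that protects in either one goes on to purification.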